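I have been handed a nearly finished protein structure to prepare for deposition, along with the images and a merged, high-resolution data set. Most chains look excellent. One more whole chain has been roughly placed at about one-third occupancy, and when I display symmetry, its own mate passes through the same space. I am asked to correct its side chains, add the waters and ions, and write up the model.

I should first rule out twinning, wrong symmetry and overlooked superlattice spots, since each needs a different remedy. If none applies, I have two weak images superimposed. Contouring lower will just show more of both, and I could easily give a side chain or water to the wrong one. I need a temporary ordered cell with the same average.

The smallest is threefold, with successive sites holding one orientation, the other and nothing. Supposing they can alternate along a, I will triple a and keep the space group, checking that its operators reproduce that packing. Each ordered chain gets copies shifted by one and two old a translations. The weak chain goes in once, clear of its mates. Everything gets full occupancy.

Next I run REINDEX with (3h, k, l), which drops completeness to a third. The step I must not miss is extending the free-R flags to every reflection, including the unmeasured ones, while preserving the old assignments. That makes REFMAC5 put calculated terms into the 2mFo−DFc map, and those pull the two images apart. About 1.5σ there corresponds to 0.5σ before.

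Each round in Coot, I will fix the weak chain and one copy of each ordered chain, add solvent, regenerate the translated copies and refine with NCS restraints.

I gain no observations. With two-thirds of the terms coming from my model, whatever I build will look too good and anything unbuilt too faint. Difference peaks will repeat with the old cell, so chemistry and contacts must decide which copy owns them. Geometry and rotamers need checking every round.

Finally, I collapse to the measured cell, delete duplicates, set the weak chain and its solvent to 0.33, and run REFMAC5 once against the original data. I deposit that, describing the disorder and supplying the supercell model and map coefficients. Experience with this approach is slim, so R-free and difference density after collapsing are my test.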